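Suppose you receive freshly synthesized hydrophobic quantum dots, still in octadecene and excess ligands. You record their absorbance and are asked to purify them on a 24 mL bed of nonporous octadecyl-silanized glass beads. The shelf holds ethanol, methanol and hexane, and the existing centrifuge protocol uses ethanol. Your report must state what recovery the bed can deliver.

A hasty run with ethanol would probably understate recovery and blame the beads for a solvent error.

1. Why does the centrifuge recipe transfer badly?

Spinning collects precipitates whether or not they are sticky. The bed instead relies on an oil film containing the dots. Ethanol diminishes that film, and the clumps it produces do not bind on their own.

2. What should you run instead?

Use methanol, under which the immiscible oil coats the beads, as an ultraviolet shake test should confirm. Find VE, the volume that washes out 99.5% of a dye pulse. Prime with methanol, then load 2 mL of crude with methanol at up to 10 mL/min. Rinse with 2 VE of methanol. Now exploit ethanol's greater extracting power for only 0.5 VE, watching for escaping fluorescence, and finish by eluting with hexane.

3. What do you report?

Multiply dilution-corrected first-exciton absorbance by volume, and divide the product's value by the feed's. About 80% is a reasonable expectation, but the evidence is narrow, so repeat your measurement.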